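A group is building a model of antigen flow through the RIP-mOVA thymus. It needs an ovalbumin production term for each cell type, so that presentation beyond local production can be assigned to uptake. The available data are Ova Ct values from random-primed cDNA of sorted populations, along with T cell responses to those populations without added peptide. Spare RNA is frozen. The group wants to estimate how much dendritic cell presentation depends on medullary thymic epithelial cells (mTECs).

Start with what produces a Ct. A sample contains S sense copies and A antisense copies of the target region. Only sense RNA can encode ovalbumin, but random primers copy both, and PCR produces the same amplicon from each. The measured amount is therefore proportional to pS + qA, where p and q are the conversion efficiencies.

One measurement cannot determine two unknowns. Even with S equal to zero, a population can appear positive, which would inflate its production term and understate uptake. DNase and cleaner sorting leave this ambiguity intact.

Nor can S be set to zero from the promoter or from chimera results. RIP-OVAhi gives signal only in mature mTECs, while RIP-mOVA gives it in multiple subsets, including dendritic cells. Antisense RNA plausibly explains this, but true expression remains possible. The required measurements follow.

1. Account for other sources. Use matching nontransgenic populations as negatives, and express Ova and an epithelial marker relative to mature mTECs as 2^(−ΔΔCt). A large excess of Ova over the marker argues against epithelial carryover.
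2. Separate the unknowns, which is the essential step. The reverse primer anneals to sense RNA, so reverse transcription with it alone measures S. A separate reaction with the forward primer measures A.
3. RNA can prime itself, so run enzyme without primer to measure background B. Adopt tagged primers if B is substantial.
4. Convert Ct values to copies using standard curves. For equal RNA inputs, with reverse-primed result R and forward-primed result F, estimate S = R − B and A = F − B. Report S and S/(S+A).
5. Validate this reasoned procedure against in situ hybridization for sense RNA with cell markers.

Base production terms on S, recognizing that RNA is only a proxy for protein. Assign presentation to uptake only where cells present antigen without detectable sense transcript. Elsewhere, these data leave the division between synthesis and acquisition undetermined.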